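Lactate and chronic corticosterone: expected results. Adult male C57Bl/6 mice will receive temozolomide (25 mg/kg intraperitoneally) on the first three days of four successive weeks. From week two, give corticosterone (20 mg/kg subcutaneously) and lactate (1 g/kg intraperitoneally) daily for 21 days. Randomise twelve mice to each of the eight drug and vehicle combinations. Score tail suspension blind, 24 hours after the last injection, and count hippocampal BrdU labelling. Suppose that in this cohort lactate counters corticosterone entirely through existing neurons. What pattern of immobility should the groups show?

If this experiment misled you, the likeliest wrong answer would be that lactate needs neurogenesis, because its benefit vanished under temozolomide. Working backwards, that could happen if the mice were too unwell to struggle. General sluggishness would show in the temozolomide-only group, so the hidden version would have to be debility arising only in combination with corticosterone, which could pass for depression-like immobility. BrdU counts would not reveal it.

To erase the rescue, though, that debility would have to limit movement or push immobility near its ceiling. A modest additive increase would leave the lactate difference intact. This intermittent dose is generally tolerated, temozolomide clears within hours, and testing falls about five days after its last dose. Severe lingering illness is therefore unlikely, and would usually show in body weight and condition.

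You should expect corticosterone to increase immobility and lactate to bring it back towards control levels, by a similar amount with or without temozolomide. The two corticosterone groups without lactate should be highest, with the other six near baseline, although lactate alone might lower immobility somewhat. Temozolomide should reduce BrdU labelling while leaving the behavioural rescue intact, with no appreciable three-way interaction.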